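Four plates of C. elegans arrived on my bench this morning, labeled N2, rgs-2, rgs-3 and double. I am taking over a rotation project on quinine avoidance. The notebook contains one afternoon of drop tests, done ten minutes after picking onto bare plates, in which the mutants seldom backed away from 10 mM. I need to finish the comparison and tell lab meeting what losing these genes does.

Above all, I must follow every strain through at least an hour off food, with N2 alongside at each point. I will use different worms at 10, 30, 45 and 60 minutes, test buffer and both 1 and 10 mM quinine, and plot each mutant's response minus N2's. An early defect can give way to hypersensitivity, at roughly 30 minutes in singles but 45 to 60 in the double, so any lone wait could mislead me. Those estimates are tentative, and I will keep going if the differences are still growing.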